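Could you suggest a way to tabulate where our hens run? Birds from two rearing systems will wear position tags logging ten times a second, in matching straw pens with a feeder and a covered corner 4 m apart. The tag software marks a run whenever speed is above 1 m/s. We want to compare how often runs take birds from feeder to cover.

Your marker switches on only once the thing it marks is under way, and off before it is over. Any detector like that can place the middle of an event correctly while missing where it began and ended.

A hen could leave the feeder walking and break into a run only near the corner. Tabulating that segment would miss her trip, and a group that hurries late might seem simply to stay near cover. I can't say how often hens do this, so check before comparing groups.

Build the table from each run plus its neighboring track, as the marked segment may be a small part of the journey. Try 1 s on either side, then use video and speed traces aligned on the runs to see whether hens need longer. Note the zones in order, so that feeder-to-cover is distinct from its reverse. Repeat at half and double your chosen window, and present the run-only table alongside.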